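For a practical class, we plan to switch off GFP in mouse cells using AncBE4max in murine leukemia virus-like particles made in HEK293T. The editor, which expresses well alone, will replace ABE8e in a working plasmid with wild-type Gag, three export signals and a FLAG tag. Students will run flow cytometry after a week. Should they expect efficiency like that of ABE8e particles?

Your forecast rests on two parts that work separately but will be translated as one chain. Either part's coding sequence can restrict how much of such a chain is made, and a very fast enzyme can conceal the shortage. ABE8e probably tolerates sparse loading, so your class may see far fewer dark cells and decide that cytosine editors are feeble.

Native Gag coding sequence can limit AncBE4max supply however well the editor expresses alone. Human codons roughly double the packaged editor, for reasons not established. Editing in mouse cells rises about sixfold at best and usually less, so I can't promise a percentage.

Before term, order the fusion's Gag with human-optimized codons, keeping its amino acids and the helper unchanged. Make both versions together, compare Cas9-to-p30 capsid ratios by ELISA, and set the students' expectations from dose curves on your GFP cells.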